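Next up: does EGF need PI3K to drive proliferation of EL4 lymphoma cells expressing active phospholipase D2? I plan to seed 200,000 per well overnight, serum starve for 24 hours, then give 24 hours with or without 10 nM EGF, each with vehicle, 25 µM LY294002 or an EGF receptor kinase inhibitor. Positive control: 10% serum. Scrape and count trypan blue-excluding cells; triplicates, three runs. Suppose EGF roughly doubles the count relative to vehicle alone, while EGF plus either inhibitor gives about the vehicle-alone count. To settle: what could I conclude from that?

Your comparison depends on what each inhibitor does without EGF. EL4 is a transformed line, and starved cells expressing active PLD2 may keep dividing and rely on basal PI3K and mTOR signalling to survive. A day in 25 µM LY294002 without serum could lower their viable count considerably.

Suppose vehicle gives 100 and EGF gives 200. If LY294002 alone gives 100 and EGF plus LY294002 also gives 100, the response has been abolished. But if LY294002 alone gives 50, that same 100 means EGF still doubles the count. A halving through arrest and death is quite plausible here, so this could reverse your conclusion. Fortunately, your design already includes the wells that decide it. The same check applies to the receptor inhibitor, although a large basal effect is less likely at a selective dose.

Even a real block would not identify PI3K uniquely. At 25 µM, LY294002 also inhibits mTOR, CK2 and BET bromodomain proteins, any of which could restrain a lymphoma line. This is within the working range for those targets, so it needs a more selective inhibitor, such as GDC-0941, at a dose shown to suppress Akt phosphorylation.

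Finally, a viable count combines division and survival. If many starved controls die, EGF could double the relative count just by rescuing them. Counting at the time of EGF addition and recording blue cells will help distinguish these, provided you collect the medium too, since EL4 cells grow largely in suspension.

From the stated result, you could conclude that EGF increases viable cell number, probably through its receptor kinase, but not yet that it needs PI3K. Compare the EGF fold increase within each inhibitor condition. If it stays near two in LY294002, the response persists despite the drug. If it falls towards one in otherwise healthy cells, the response is LY294002-sensitive, and confirmation with the selective inhibitor would support a PI3K requirement.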